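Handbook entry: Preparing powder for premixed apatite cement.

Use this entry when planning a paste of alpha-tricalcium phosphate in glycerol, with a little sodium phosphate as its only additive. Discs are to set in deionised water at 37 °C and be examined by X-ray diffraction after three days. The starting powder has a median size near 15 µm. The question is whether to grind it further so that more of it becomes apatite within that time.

The diffraction pattern records what remains of the starting powder and what has precipitated as water replaces glycerol. Smaller particles expose more surface and generally react sooner. That reasoning fails for struvite in glycerol pastes of Mg3(PO4)2 and diammonium hydrogen phosphate, where fine powder yields dittmarite instead. Both minerals require magnesium and ammonium. This paste and its bath supply neither, so ordinary milling practice applies.

1. Mill portions for increasing times and measure their particle sizes, because the size reached depends on the mill and its load.
2. Dry any wet-milled powder and keep it sealed, since moisture can start the reaction early.
3. Mix every portion at the same powder-to-liquid ratio and cast equally thick discs, so that differences reflect the milling.
4. Check handling, because finer powder can need more liquid to make a workable paste.
5. Measure apatite and remaining alpha-tricalcium phosphate at three days, since conversion is the goal.

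Go ahead with finer grinding, and adopt the shortest milling time that gives adequate conversion and handling.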